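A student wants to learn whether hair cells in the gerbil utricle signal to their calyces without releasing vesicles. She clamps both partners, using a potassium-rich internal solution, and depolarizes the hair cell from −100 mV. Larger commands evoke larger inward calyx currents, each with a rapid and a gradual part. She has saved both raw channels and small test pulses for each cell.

Question 1. Why is the graded response insufficient to show transmission?

Answer. Should the hair cell seal break, depolarizing commands drive K+ out of the electrode and onto the calyx. This delivery also follows the timing and size of the command, and it can reproduce both parts of the response.

Question 2. Which evidence should carry the most weight?

Answer. She should rely on the simultaneous hair cell record, before leak subtraction. A cell contributes capacity transients to ±10 mV pulses, and nonlinear currents with tails to large steps. An unsealed electrode loses these and gives a straight current-voltage line through zero after offset correction. Such sweeps must be excluded. Current size alone is unreliable, because healthy cells can conduct almost as much.

Question 3. What in the calyx trace would corroborate a failure?

Answer. The jumps at pulse onset and offset would be symmetric, and the slow time constant would lie within approximately 10% of that from a direct +10 mV calyx step. These signs rest on limited mouse recordings, so she should compare them with plainly intact gerbil pairs.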